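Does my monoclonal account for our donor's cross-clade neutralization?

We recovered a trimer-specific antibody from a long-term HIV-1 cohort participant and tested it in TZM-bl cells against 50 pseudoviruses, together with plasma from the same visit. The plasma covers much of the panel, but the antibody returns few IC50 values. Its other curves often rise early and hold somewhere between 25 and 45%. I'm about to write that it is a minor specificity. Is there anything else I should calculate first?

Yes, calculate absolute IC20. A curve that rises and then holds at 35% suggests real neutralization of part of the virus population. IC50 makes it indistinguishable from no activity, however much antibody you add. An antibody can behave like this on most plasma-sensitive strains and still share the plasma's main specificity.

Start by letting the top of each fit vary. Use y = T/[1 + (m/c)^h], where y is percent inhibition, T the plateau, m the midpoint, c the concentration and h the slope. With several tops around or under 50%, apply IC20 to all 50 viruses. Had the curves approached full inhibition, you would keep IC50.

The value you need is m × [20/(T − 20)]^(1/h). Beware of software that reports 20% of the fitted maximum instead. Call a virus sensitive only when T is over 20 and repeat titrations reach 20% dose-dependently by your highest concentration.

Next, establish that this is above background, since experience with the cutoff is slim. Put an irrelevant antibody and some weak neutralizers through identical titrations. The former should have no IC20 anywhere, and the latter should not become broad. If controls cross through noise, set the line above their scatter. Agreement with plasma must play no part in that choice.

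Then see whether antibody-sensitive viruses coincide with plasma-positive ones, using, say, ID50 above 100. Run Spearman's correlation on IC20 and ID50, with resistant viruses sharing the least potent rank. Good overlap and a strong negative value favor a common target. Test that independently by checking whether epitope mutants resistant to your antibody lose sensitivity to plasma too.

In the paper, give every virus's maximum inhibition, plus breadth at IC20, IC50 and IC80. Claim a shared specificity at most, because an antibody that stops short of 50% cannot itself generate the plasma ID50. More potent lineage relatives are a likely explanation but remain unproven until isolated, and IC20 breadth does not demonstrate protection.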